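Push living tissue hard enough, for long enough, and you end up measuring its injuries. Deleting an inhibitory receptor subunit in the adult mouse hypothalamus first makes neurons more active. Weeks later they can die, probably from overexcitation. Obesity at that stage gets attributed to their signalling, when it may reflect their absence, and more mice would only make the mistake more precise.

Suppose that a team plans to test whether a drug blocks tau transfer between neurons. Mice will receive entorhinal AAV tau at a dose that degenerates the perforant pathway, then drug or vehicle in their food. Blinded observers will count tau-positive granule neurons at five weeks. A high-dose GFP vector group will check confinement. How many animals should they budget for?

This endpoint also comes after cell death, which can stand in for the mechanism being tested. The granule count, like body weight, may be reporting a lesion. If dying terminals release vector, a drug that merely preserves them would lower the count and be wrongly hailed as a transfer blocker.

Although the evidence is indirect, cells transduced by that vector are a leading explanation for apparent spread. The GFP group cannot tip the balance, whatever its dose, as GFP can also turn up downstream when axons die. Budget first for a pilot comparing GFP alone with GFP plus toxic tau, at matched particle totals. If only the mixture labels granule neurons, change the model before calculating numbers. In any drug study, measure pathway survival in every mouse.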